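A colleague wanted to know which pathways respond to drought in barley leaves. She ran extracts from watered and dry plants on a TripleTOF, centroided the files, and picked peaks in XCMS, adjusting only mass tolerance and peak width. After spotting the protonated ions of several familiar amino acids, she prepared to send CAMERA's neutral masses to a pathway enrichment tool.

Checking for protonated ions is the usual test, but it can pass even when centWave's default prefilter has discarded most adducts and fragments. CAMERA gives lone ions no mass, so those metabolites would never reach the enrichment analysis. She should rerun with `prefilter = c(0, 0)`, group by retention time, and avoid strict peak-shape correlation, which can separate true partners. She should then choose settings under which her amino acids retain their companion ions. Because support comes from few TripleTOF datasets, she should compare both runs before interpreting any pathway.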